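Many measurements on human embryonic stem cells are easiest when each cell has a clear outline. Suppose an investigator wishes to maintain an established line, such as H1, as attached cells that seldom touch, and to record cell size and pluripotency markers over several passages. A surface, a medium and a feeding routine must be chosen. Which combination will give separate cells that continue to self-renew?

Most workers would first plate dissociated cells on Matrigel, adding a ROCK inhibitor for survival. This is a poor route to lasting dispersal, because colonies persist on Matrigel even in 10 µM Y-27632.

The surface to choose is untreated polystyrene, despite its reputation as nonadhesive. Seed about 10,000 dissociated cells/cm² in fibroblast-conditioned medium and maintain 10 µM Y-27632 throughout. The cells attach and proliferate mostly apart, expressing Oct3/4 and Nanog and remaining able to form the three germ layers. Weakened junctions are a likely contributor, although the cells may simply survive singly and crawl away from one another. Passage with trypsin-EDTA every 3–4 days to limit the clustering that comes with density.

This behavior is established for H1, and working experience with H9 and BGN1 is similar. Such experience also indicates that the medium matters: cells in mTeSR fail to attach to bare plastic. Defined cultures therefore use poly-D-lysine, with more clustering and somewhat slower growth. Chromosomal stability under dispersed growth has not been established, so schedule karyotyping for any extended culture.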